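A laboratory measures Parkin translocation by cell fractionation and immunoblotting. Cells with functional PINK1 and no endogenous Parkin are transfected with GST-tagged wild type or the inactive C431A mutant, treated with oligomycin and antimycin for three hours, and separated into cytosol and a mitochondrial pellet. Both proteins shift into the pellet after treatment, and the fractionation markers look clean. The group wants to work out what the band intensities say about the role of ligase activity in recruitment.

A pellet band counts every Parkin molecule retained on mitochondria, whether it is docked directly or held by a docked neighbor. Roughly, then, signal = S × f × n, where S is the number of phospho-ubiquitin sites, f is the fraction occupied, and n is the number of Parkin molecules held per occupied site.

Active Parkin raises S by depositing ubiquitin for PINK1 to phosphorylate. C431A cannot, so with a small tag, S stays low, n is one, and the band is faint. Dimeric GST can raise n toward two and may raise f through avidity. A clear band can thus appear without catalysis, and these blots cannot show that activity is normally dispensable.

To separate the terms, fractionate wild type and C431A with both HA and GST tags, with and without depolarization. Calculate pellet/(pellet + cytosol), correcting for the proportions loaded. The HA pair tests the need for catalysis. GST-C431A/A320R, defective in phospho-ubiquitin binding, should lose the shift.

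This model is a likely explanation based on overexpression in one cell line, so let those controls test it in yours.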